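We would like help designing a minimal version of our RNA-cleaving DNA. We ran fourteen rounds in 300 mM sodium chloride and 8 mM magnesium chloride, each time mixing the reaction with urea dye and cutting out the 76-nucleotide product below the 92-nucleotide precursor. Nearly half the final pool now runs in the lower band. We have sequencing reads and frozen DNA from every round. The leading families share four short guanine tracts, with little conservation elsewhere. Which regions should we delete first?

Hold off on deletions until you have shown that these strands break. Your workup carries salt into the dye, where guanine-rich DNA can adopt compact folds, probably quadruplexes, that survive a urea gel. Intact strands may then travel with the product and be selected every round. Trimming against that band could give you a minimal fold with no activity. Real catalysts can also have guanine tracts, and the frequency of this artifact is unknown, so test your own families.

1. Elute and desalt the lower band from each family. Heat it without salt and rerun it immediately beside 76- and 92-nucleotide markers. A return to 92 means it was intact.
2. Put different labels on either side of the cleavage site. Cutting gives separately labeled pieces of 76 and 16 nucleotides. Folding leaves both labels together and releases no small piece.
3. Replace the ribonucleotide with DNA and use your old workup. If the band persists, it does not come from RNA cleavage.

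Prepare all subsequent assays and selection rounds as follows.

1. Quench with twofold EDTA over magnesium, which is 16 mM for your 8 mM. This also limits RNA hydrolysis during heating.
2. Ethanol-precipitate and wash with 70% ethanol, since EDTA leaves the sodium available.
3. Dissolve in 7 M urea loading buffer with EDTA and no added salt. Potassium, ammonium and lithium support folding too.
4. Get the gel ready, heat at 90 °C for five minutes, and load immediately. Be strictest about this step, because residual salt can allow refolding within minutes of cooling. A warm gel may not melt the folds.

If a family yields both fragments, trim its unconserved flanks first and assay each deletion this way. If folded strands dominate, thaw a pool from before the band appeared and resume selection with the corrected workup.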